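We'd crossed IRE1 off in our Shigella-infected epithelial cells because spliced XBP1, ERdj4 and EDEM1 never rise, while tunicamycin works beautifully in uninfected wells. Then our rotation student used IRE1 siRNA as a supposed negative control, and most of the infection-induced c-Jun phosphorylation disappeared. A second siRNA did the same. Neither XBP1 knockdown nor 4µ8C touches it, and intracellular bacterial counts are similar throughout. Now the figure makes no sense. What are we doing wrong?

Probably nothing, except crossing IRE1 off because splicing was flat. Your results suggest that IRE1 is driving c-Jun phosphorylation independently of its RNase. IRE1 can recruit TRAF2 and ASK1 to activate JNK, whereas spliced XBP1, ERdj4 and EDEM1 only report the splicing branch. Since 4µ8C inhibits the RNase and spares the kinase, both it and XBP1 knockdown should leave that route intact. Two siRNAs make an off-target effect unlikely, and similar bacterial counts argue against reduced infection.

Signalling without splicing is unsettled and may not hold for every infection, so check it in your cells. I'd first blot phospho-JNK and total c-Jun, with and without IRE1 knockdown, at roughly 0.5, 1, 2 and 4 hours, and check IRE1 phosphorylation on a Phos-tag gel against time-matched mock. Losing phospho-JNK while total c-Jun holds would place IRE1 upstream of JNK. Include a short anisomycin treatment to check that knockdown cells can still activate JNK, and confirm that your 4µ8C blocks tunicamycin-induced splicing.

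The decisive experiment is rescue with siRNA-resistant wild-type, RNase-dead (K907A) and kinase-dead (K599A) human IRE1. Rescue by the first two alone would indicate a kinase requirement, while rescue by all three would suggest scaffolding. Keep expression near endogenous levels, because excess IRE1 activates itself. KIRA8 is a quicker test, although it also affects oligomerisation. TRAF2 or ASK1 knockdown can then test the proposed link.

Also add tunicamycin to infected wells, since your uninfected control can't tell you whether Shigella actively suppresses splicing. Blot RTCB alongside, because this ligase rejoins the cut XBP1 transcript and its loss could keep splicing flat despite active IRE1. For now, the figure shows IRE1-dependent c-Jun phosphorylation without detectable XBP1 splicing. Use a non-targeting siRNA as the negative control, and thank your student.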